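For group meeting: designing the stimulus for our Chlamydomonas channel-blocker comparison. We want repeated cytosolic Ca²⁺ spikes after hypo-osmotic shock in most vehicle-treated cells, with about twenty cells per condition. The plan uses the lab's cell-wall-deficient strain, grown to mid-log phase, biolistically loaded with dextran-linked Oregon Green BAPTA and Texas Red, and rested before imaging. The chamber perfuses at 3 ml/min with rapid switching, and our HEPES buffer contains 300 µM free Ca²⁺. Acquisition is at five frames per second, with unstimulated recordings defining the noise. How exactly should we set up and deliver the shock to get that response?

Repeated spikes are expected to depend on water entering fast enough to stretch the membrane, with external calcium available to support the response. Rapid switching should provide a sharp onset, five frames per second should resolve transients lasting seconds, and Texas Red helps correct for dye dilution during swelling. The remaining assumption is that this strain responds at all. A missing wall could alter sensing in either direction, and only measurement can show which. Wall-deficient strains tend to stay silent under hypo-osmotic shocks that make half or more of walled cells spike. The evidence is limited and the mechanism unproven, but silent vehicle cells would leave nothing to block, so the comparison should use a walled wild type.

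The settings are likewise empirical. Rest loaded cells for two hours, select motile ones, and perfuse them once attached at 3 ml/min with 5 mM HEPES, pH 7.4, 1 mM KCl and 300 µM free calcium. After a baseline, switch rapidly to deionised water containing 50 µM CaCl₂, keeping vehicle or blocker constant. Merely diluting the buffer twofold is too weak.

Divide each cell's green/red ratio by its fitted baseline and count events exceeding 1.03 for at least two consecutive frames, checking false positives in the unstimulated recordings. A 10% threshold would miss most spikes with these dyes. Responders should give about four brief spikes in the first minute, starting roughly fifteen seconds after the switch.

Run one vehicle pilot on the walled strain before using any blockers. Twenty cells may yield only about a dozen responders, so let that pilot set the number needed per condition.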